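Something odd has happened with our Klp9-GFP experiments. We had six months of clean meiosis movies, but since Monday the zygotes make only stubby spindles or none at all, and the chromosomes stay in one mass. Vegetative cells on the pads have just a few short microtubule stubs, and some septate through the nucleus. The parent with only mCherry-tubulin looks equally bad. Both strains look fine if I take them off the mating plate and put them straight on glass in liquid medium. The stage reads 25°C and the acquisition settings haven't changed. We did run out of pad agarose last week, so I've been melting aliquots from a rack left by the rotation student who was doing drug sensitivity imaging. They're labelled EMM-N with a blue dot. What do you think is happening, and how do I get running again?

Those aliquots very likely contain a microtubule poison, probably carbendazim (MBC) or thiabendazole, left over from the drug experiments. Microtubule stubs, failed spindles and septation through the nucleus are the classic effects. The parent's behaviour clears Klp9-GFP, and healthy cells in liquid point to the pads.

Set the rack aside and make fresh 2% agarose in EMM-N, using borrowed or new powder and your own medium. Use new slides, spacers and tubes, and replace or thoroughly wash anything you melted the aliquots in. Then put cells from one mating plate on old and new pads side by side. Normal microtubules on only the new pad after 15 to 30 minutes would confirm the source, and you can film that day. Ask the student what the blue dot means, or check their notebook, before discarding the rack as chemical waste.

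If you can't get agarose today, stick cells to a glass-bottomed dish coated with soybean lectin at about 1 mg/ml and image in liquid EMM-N. That also keeps you going if fresh pads fail and you need to test the ingredients separately.

Exclude every movie made with the borrowed aliquots, including any that look passable, because partial inhibition alters spindle dynamics. Your strain stocks, mating plates and earlier data should be fine.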